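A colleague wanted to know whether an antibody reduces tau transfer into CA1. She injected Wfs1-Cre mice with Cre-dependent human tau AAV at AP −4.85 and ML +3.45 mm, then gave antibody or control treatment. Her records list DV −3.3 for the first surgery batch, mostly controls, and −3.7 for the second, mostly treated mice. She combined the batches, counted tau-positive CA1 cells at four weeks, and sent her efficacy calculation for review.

The calculation could credit the antibody with an effect of needle depth. Despite the shared driver, DV −3.3 gives CA1-selective spread, whereas −3.7 gives dentate spread with weaker CA1 labeling. She should map injection centers and ventral extents blind to hippocampal results, count both subfields, and compare treatments only within a placement class. Evidence for the shift is too thin to supply a correction factor. If too few dorsal animals remain, she should verify −3.3 with a reporter and repeat both arms there.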